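To measure how much people explore, psychologists count how often they choose the less valuable of two options. But once the rewards are swapped, that option is usually the old favourite. Someone with strong habits keeps picking it, and gets scored as adventurous. Any score with a second route to a high value will flatter the group that takes that route. Now let's leave psychology.

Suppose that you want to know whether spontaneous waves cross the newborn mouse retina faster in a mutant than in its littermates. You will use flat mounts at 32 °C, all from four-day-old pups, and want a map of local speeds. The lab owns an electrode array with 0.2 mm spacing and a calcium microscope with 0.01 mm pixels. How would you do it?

Ask whether your score has a second route as well. You get speed by inverting the gradient of arrival time, so anything that flattens the gradient raises it. Fast travel does that. So, probably, does averaging across a crooked front whose parts head in different directions. Crookedness would then do for speed what habit does for exploration, and a mutant with disorderly waves would be called fast.

In anaesthetised mouse cortex, sparse sampling makes complicated waves look both quicker and straighter, unevenly enough to swap the order of two conditions analysed identically. For retina that is only a suspicion, but straight fronts on the array can't dismiss it, since you would see those either way.

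So begin at the microscope, with both genotypes. Coarsen the movies step by step from 0.01 to 0.2 mm, and find the waves anew at each step. Draw speed and planarity against spacing. If the genotypes trade places, report a scale-dependent ranking, and call the mutant faster only if it stays ahead as the sampling gets finer.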